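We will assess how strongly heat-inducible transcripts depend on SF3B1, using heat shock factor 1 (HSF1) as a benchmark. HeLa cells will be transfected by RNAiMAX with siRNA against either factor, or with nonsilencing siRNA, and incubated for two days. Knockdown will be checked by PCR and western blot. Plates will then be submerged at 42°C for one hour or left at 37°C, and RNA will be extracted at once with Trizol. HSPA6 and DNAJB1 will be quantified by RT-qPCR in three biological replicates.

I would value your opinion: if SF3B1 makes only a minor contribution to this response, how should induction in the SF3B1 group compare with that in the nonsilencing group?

Suppose we wrongly concluded that SF3B1 matters greatly, although both knockdowns looked good. What could we have missed? The SF3B1 siRNA might silence something else needed for the response. The nonsilencing group covers transfection stress but not sequence-specific effects. Still, an accidental hit would have to disable much of a very robust response, which is possible but unlikely. A second siRNA would check a surprising drop.

We might also be seeing cells impaired by two days without a core splicing factor. Moderate loss of cell number largely normalizes out, although severe deterioration could blunt transcription. The two targets help here: DNAJB1 needs splicing, whereas HSPA6 is intronless, so a simple processing defect should mainly affect spliced DNAJB1. Immediate extraction also leaves no recovery period in which the groups could diverge. Since basal HSPA6 is very low, we should compare heated levels as well as fold changes.

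If SF3B1 contributes little, we should see both transcripts strongly induced in the SF3B1 group, close to or modestly below the nonsilencing group, while effective HSF1 knockdown reduces induction much more. A fall approaching the HSF1 benchmark would argue against a minor contribution, although it would not show that the dependence is direct.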